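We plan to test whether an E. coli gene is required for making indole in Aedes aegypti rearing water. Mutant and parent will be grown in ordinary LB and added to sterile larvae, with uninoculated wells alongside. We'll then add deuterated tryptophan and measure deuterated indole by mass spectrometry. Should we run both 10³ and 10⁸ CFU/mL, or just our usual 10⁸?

**Best answer:** Most people would worry about conversion happening without bacteria, but your uninoculated wells cover that.

More interesting is the large amount of pre-grown material, since an unintended supply can be mistaken for the process under study. Unfed frog larvae, for instance, may gain mass from swallowed debris that gets attributed to yolk.

When mosquito development is the readout, 10⁸ CFU/mL can conceal a pathway's contribution, probably by importing nutrients, and mutants need retesting near 10³. But that requires the imported material to substitute in the measurement. Your cells first meet the label in the wells, so they cannot arrive with deuterated indole, and the spectrometer distinguishes it from any ordinary indole they bring.

Go ahead at 10⁸ CFU/mL alone. Give both strains the same tracer and incubation time, subtract the uninoculated background, and compare labelled product. If the parent makes it and the mutant doesn't, the gene is required under those conditions.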